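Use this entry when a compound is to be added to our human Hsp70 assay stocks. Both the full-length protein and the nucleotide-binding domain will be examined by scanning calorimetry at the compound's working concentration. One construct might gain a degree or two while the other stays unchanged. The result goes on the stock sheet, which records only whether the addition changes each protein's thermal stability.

1. Confirm the purpose. Small Hsp70 shifts can mislead when used to locate binding sites, because detergent can imitate them. Labs' findings vary, so mapping requires your own concentration-matched detergent check. The stock sheet asks only about stability, so vehicle is a sufficient comparison.
2. Scan each construct in triplicate with compound and with vehicle, matching buffer and DMSO so that only the compound differs.
3. Subtract each construct's mean vehicle melting temperature, since their baselines differ, and enter the shift and its spread on the sheet.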